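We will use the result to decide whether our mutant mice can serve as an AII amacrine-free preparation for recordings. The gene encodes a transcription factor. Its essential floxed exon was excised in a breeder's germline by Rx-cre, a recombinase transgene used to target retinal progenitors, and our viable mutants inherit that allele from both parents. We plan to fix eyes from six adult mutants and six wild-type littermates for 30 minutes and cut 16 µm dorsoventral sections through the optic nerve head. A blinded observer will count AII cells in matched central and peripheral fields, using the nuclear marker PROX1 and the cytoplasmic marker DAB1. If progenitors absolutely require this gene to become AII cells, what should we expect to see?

Rx-cre can recombine unevenly across the retina, and in a conditional knockout that could leave patches of progenitors that still make AII cells. Here, though, the exon was removed in a breeder's germline, and the mutants inherited the deleted allele from both parents. Every cell has therefore lacked the exon since fertilization. No floxed copy remains to escape recombination, so Cre's pattern and timing cannot spare any region. Because the exon is essential, I also have no reason to expect residual function.

The markers need a little more thought. PROX1 also labels horizontal cells and some bipolar cells, so a retina without AII cells could still contain many stained nuclei. However, AII cell bodies lie at the inner edge of the inner nuclear layer, with DAB1-positive cytoplasm around a PROX1-positive nucleus. Position and double labeling together should keep those other cells out of the count.

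Could a technical failure mimic absence? Thirty minutes is a light but ordinary fixation for retinal immunostaining, and poor labeling would also appear in the wild-type littermates. Sampling seems equally safe. AII cells are abundant and tile the retina, so matched central and peripheral fields should contain many in every control. With six animals per group and blinded counting, chance could hardly turn a normal population into zero.

That leaves the possibility that AII cells form and merely lose their markers. Under the absolute requirement you describe, they would never be specified at all. Their would-be precursors would adopt other fates or die, and the mouse retina does not replace missing neurons later.

If the requirement is absolute, I am confident you should see essentially no PROX1 and DAB1 double-positive AII cells in any mutant, centrally or peripherally, dorsally or ventrally. Littermates should show the normal population, and PROX1 staining in other cell types may persist in mutants. That result would support using these mice as an AII-free preparation, so go ahead as planned.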